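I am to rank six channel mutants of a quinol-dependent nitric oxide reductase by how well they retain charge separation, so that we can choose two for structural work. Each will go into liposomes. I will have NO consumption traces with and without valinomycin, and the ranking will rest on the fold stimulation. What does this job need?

I should first assay every variant in detergent with working-dose valinomycin, CCCP, solvent alone and no addition. On limited evidence, valinomycin slows one such reductase in detergent, while CCCP doesn't. Both stimulate it similarly in liposomes, so I can't claim that valinomycin hides coupling, or correct for it.

High NO clearly inhibits that reconstituted enzyme only when uncoupled, so initial slopes could distort my ranking. I'll run separate traces to exhaustion and locate each variant's peak rate. Then I'll divide uncoupled by coupled slopes at matching low NO, using an ionophore that spares all six.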